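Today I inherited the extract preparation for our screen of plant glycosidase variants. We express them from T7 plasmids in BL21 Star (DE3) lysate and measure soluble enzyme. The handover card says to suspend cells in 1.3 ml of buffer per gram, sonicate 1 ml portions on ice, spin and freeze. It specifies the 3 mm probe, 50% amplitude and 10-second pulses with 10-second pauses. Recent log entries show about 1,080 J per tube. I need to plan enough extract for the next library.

Yields like ours come from whatever working translation machinery survives lysis, along with everything else the probe releases. Each number therefore reflects the extract's history as well as the variant. Our history is 1,080 J divided by 1 ml, about twice the 540 J/ml that suits these settings.

My first instinct was to follow the card, because this strain normally does without run-off, the warm hold after clarification. But that assumes optimal sonication. At our dose, activity drops and run-off brings some back. The card pairs harsh lysis with a finish meant for gentler treatment.

For anything sonicated this hard, I will add DTT to 3 mM and spin for 10 minutes at 4°C and 12,000 × g. Then I will keep the supernatant at 37°C for an hour, spin the same way again, and flash-freeze the liquid in aliquots. Halving the energy and freezing directly will probably be better still, as I cannot count on complete recovery.

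Before committing the library, I need to compare those options together. I will take exponential and stationary cells, lyse both at about 270, 540 and 1,070 J/ml, and finish each lysate both ways. That makes twelve extracts. Each gets triplicate 20-hour reactions at 30°C with our parent glycosidase. Reading GFP would be easier, but it might point me to the wrong extract.

For each pair, I will divide soluble yield with the warm hold by yield without it, looking for values above one at the top dose. The interaction term in an ANOVA will test whether the effect of run-off really depends on energy. Then I will remake the best extract from new cells.

I need that confirmation because the evidence for this rescue is slim, and I do not know its size for our enzymes. The rewritten card will state dose and finishing treatment side by side.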